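An orchid living off a fungus can score as self-feeding in a nitrogen isotope test. I gather that the test subtracts phenylalanine's isotope value from glutamic acid's, assuming only the latter rises along food chains. In these plants both rise, phenylalanine probably because the plant preferentially consumes its lighter molecules.

My other reading was on Fura-2, a calcium dye read as a ratio of two signals. They can fade at different speeds, so the trace drifts with no change in calcium. The fix is to fit the drift before stimulation and project it forward.

Both methods trust a comparison signal that has behaviour of its own. Now to my next job.

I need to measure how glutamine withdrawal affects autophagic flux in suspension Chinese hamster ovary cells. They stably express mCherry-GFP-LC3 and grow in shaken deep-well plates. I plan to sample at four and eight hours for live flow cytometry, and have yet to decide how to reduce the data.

My comparison signal would be mCherry, which outlasts GFP in lysosomal acid but still gets degraded. If it follows green down, I'll have the orchid's problem, with real activity scored as none. That can happen within six hours in human cells, though labs disagree, so for hamster cells I need a time course of each colour. Projecting a baseline won't rescue me, because the extra red loss would begin only with treatment.

I'll therefore keep the colours apart and make a line carrying mCherry-GFP without LC3, handled identically. For each channel, F will be deprived over same-plate fed intensity, and R will be F(LC3)/F(control). I'll record 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation, and test whether bafilomycin A1 largely prevents both losses.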